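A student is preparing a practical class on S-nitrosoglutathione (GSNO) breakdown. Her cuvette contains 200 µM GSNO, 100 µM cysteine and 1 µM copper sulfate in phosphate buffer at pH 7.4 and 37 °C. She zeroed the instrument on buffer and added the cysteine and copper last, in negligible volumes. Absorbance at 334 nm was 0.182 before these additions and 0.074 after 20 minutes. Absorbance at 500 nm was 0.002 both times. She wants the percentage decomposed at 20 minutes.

Use the two readings in the ordinary endpoint calculation, and report about 60% decomposition at 20 minutes.

**1. When would a late reading give the wrong answer, and does that apply here?**

Trouble arises when a thiol is mixed with selenite, particularly at about 10 µM selenite or more. GSNO can then vanish within minutes, after which secondary products raise the absorbance to a steady level. Subtracting A500 leaves part of that signal behind, so a finished reaction can appear half done. Such mixtures must be judged from repeated spectra and the lowest point of the time course.

This student's additive is copper sulfate, and her cuvette contains no selenium. The products of selenite and thiol cannot form, so she has no reason to search for an earlier minimum. Her unchanged reading at 500 nm is consistent with that.

**2. How is the percentage calculated?**

First, subtract the 500 nm baseline from each reading. The starting value is 0.182 − 0.002 = 0.180, and the final value is 0.074 − 0.002 = 0.072.

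Next, check the starting value against the concentration. In a 1 cm cuvette, 200 µM GSNO should absorb about 0.18, as hers does. The added volumes were negligible, so no dilution correction is needed.

Finally, divide the decrease by the starting value: (0.180 − 0.072)/0.180 = 0.60.

**3. What should she write in her report?**

She should state that about 60% of the starting S-nitrosothiol had decomposed by 20 minutes, and give the concentrations, pH and temperature. The remaining signal can be read as surviving S-nitrosothiol. That term is appropriate because cysteine can accept the nitroso group from GSNO, forming a compound that absorbs in the same region. Two readings do not establish a rate law, but they do answer the question she asked.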